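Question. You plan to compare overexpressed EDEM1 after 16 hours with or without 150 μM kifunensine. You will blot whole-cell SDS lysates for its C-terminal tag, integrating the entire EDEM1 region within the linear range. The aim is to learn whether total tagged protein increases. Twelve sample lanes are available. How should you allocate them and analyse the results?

Model answer. The treatment may move the band, and a band's position can conceal several related species. Plant chemists meet this with betanin and gomphrenin I, pigments of identical mass, one easily reported as the other. Here, an upward shift could reflect retained mannose or, possibly, an uncleaved signal sequence of similar mass, so size would not identify a glycan change.

That ambiguity causes error only when the conclusion depends on which form is present. This question concerns their sum. SDS extracts soluble and membrane-anchored forms, both carry the C-terminal tag, and both fall within the measured region.

Use the lanes for six independent pairs of control and treated cultures, with no glycosidase digests. Subtract background, normalise to loading, and calculate a treated-to-control ratio for each pair. Report the change in total tagged EDEM1 with its confidence interval.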